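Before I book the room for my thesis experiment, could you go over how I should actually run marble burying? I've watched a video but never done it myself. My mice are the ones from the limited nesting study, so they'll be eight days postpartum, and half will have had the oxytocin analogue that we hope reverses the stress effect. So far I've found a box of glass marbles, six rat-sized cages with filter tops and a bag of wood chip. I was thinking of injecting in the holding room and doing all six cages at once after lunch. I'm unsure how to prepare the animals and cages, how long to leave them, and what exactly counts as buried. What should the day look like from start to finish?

Run each dam alone, with 30 minutes to settle and then 30 minutes with the marbles, using staggered starts. Keep the litter out of the test cage, because dams with their pups can bury almost nothing, leaving no room for a drug to lower the count. Pilot a few spare dams first, ideally from both nesting conditions, to check that controls leave room to detect your effect. Six cages per run is fine, with nesting and treatment groups balanced across runs. Book by each litter's day eight, and confirm that your approval covers the injections and an hour's separation.

Beforehand, have someone code the drug and vehicle syringes. You'll need 120 matching marbles, about 15 mm across, washed and dried, and enough unscented chip for a fresh 5 cm layer per mouse, probably more than one bag. Level and lightly firm it. Leave out food and water, and put screens between cages.

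After lunch works if you keep that time throughout. Weigh the dams and bring them, with their litters, to a quiet area beside the testing room an hour early. I'd inject there, so that transport doesn't follow dosing. Dose one every five minutes, giving controls vehicle. Base the dose on lactating mice if you can, since their sensitivity may differ from that of virgins. Use the pretreatment interval established for your analogue. Thirty minutes is common for intraperitoneal dosing and matches the settling period, but a short-lived peptide may need less. In that case, inject partway through settling, keeping separation time the same for every dam.

Place each dam in her test cage without marbles and fit the filter top. Keep her pups warm in their home nest, in another room so she can't hear their ultrasonic calls. After 30 minutes, lift her out briefly, level the bedding and set out 20 marbles in a four by five grid. Put her back in a corner, replace the top and stay quiet and out of sight. Film if you can, because oxytocin-like drugs can reduce movement, which would also reduce burying. After 30 minutes with the marbles, lift her out without disturbing the bedding, return her to her pups and check that she resumes caring for them.

Photograph each cage from above with its ID before moving it. A marble counts as buried when at least two-thirds is covered, ideally judged by two people blind to group. Report the result as burying during pup separation, which may differ from baseline anxiety. Wash and dry the cages and marbles between runs, allowing about two hours per run including cleanup.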